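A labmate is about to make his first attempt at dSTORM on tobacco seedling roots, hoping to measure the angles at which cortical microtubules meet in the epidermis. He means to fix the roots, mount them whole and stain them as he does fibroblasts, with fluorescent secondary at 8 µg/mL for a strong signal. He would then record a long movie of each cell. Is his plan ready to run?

He should dilute the secondary first. In whole Arabidopsis roots, excess secondary raises background and worsens localization, and bench experience, though no matched comparison, shows that doses like his can leave no clear microtubules. Tobacco is beyond that evidence, but he should assume the same and start with 1.0 µg/mL primary and 0.04 µg/mL secondary. As results vary among labs, his first run should include roots at 0.1 and 8 µg/mL. He should expect dilution to improve precision, and keep the most precise condition whose filaments remain continuous.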